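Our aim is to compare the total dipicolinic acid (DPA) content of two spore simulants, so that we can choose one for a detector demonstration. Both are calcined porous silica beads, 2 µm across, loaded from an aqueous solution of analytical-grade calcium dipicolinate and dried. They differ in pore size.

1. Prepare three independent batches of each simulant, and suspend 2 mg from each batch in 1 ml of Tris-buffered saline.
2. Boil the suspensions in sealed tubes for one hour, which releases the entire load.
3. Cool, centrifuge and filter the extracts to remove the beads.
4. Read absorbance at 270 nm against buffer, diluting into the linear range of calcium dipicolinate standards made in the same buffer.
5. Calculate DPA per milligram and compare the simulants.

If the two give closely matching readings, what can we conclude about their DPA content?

Absorbance at 270 nm is not specific to DPA, so I first ask what else could be in these extracts. With real spores, I would worry about proteins and nucleic acids. Here the ingredients are calcined silica and analytical-grade calcium dipicolinate. Calcination should have removed any organic template used to make the pores, and neither Tris-buffered saline nor the little silica that dissolves on boiling absorbs appreciably at that wavelength. Beads would scatter light, but particles 2 µm across are readily removed by centrifugation and filtration.

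Next I consider pore size, which could make one simulant give up its load more slowly. That would matter in a partial extraction, where equal readings might hide unequal contents. The hour of boiling releases the entire load, however, so differences in release rate drop out. Sealed tubes prevent evaporation from changing the concentration.

Could the readings match because both have reached a ceiling? Dilution into the linear range rules out instrument saturation. Precipitation on cooling also seems unlikely, since the salt is only part of the 2 mg sample, which should leave it at a few millimolar or less in 1 ml. Calcium binding does alter the DPA spectrum, but samples and standards contain the same salt in the same buffer and are read over the same concentration range, so I expect them to respond alike. DPA is also stable enough to tolerate this boiling.

Finally, I check that the measurement fits the aim. You want total DPA per milligram, and that is what complete extraction from a weighed sample provides. Three independent batches of each will show how the difference between simulants compares with ordinary variation in preparation, and so how close a match you can claim.

I am confident in the straightforward reading. Closely matching results, after allowing for dilution and mass, mean that the two simulants contain about the same total DPA per milligram, within the precision of your batches. Go ahead as outlined.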